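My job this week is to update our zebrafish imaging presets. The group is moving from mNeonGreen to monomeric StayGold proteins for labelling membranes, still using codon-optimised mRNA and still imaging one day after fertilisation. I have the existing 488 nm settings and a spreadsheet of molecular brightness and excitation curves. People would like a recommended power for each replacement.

A quick answer from that spreadsheet would turn the laser down, when it should stay put or go up. Shaving the predicted benefit would not rescue me, as I could still prescribe half the light required. Those numbers describe purified molecules, and an embryo may accumulate fewer working ones.

At this stage I should expect parity with mNeonGreen from mStayGold, about half the signal from StayGold-E138D, and a shortfall from mBaoJin. My provisional presets are therefore the same, doubled, and raised by an amount I must measure.

I will pair every green mRNA with identically tagged mScarlet3 mRNA, roughly 40 pg each, to cancel uneven injections. From some 20 embryos per construct, imaged alike, I will take green over red after removing laser-off background. Each candidate's average, relative to mNeonGreen's, is the number I divide the existing power by, provided we stay below saturation.

Since my expectations trace to one setup, I will inspect the resulting images before saving anything. I will tell the group that we are switching for slower fading, with mStayGold preferred for movies.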